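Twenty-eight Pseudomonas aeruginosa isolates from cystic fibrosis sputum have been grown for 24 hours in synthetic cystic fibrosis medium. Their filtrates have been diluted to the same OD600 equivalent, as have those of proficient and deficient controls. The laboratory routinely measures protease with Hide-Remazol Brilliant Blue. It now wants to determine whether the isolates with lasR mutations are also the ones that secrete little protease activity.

Approximate digestion as the sum of each enzyme's amount multiplied by its activity on that substrate. Losing LasR shrinks the LasR-dependent terms, so the total collapses only where they dominate.

They generally dominate for casein (AprA, LasB, protease IV) and elastin (mainly LasB). Hide digestion can persist, possibly through other proteases, although that explanation is untested. Because enzyme mixtures vary between strains, success with a reference pair cannot validate hide powder.

It follows that you should measure milk agar clearing and Elastin-Congo Red A495, place thresholds between the controls, and score isolates low on both as reduced, irrespective of hide digestion.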